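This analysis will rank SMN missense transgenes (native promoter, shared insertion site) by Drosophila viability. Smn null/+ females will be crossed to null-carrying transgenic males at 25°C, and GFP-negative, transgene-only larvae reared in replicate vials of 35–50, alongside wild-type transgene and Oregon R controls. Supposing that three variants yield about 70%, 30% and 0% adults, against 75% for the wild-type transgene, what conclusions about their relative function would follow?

The mothers carry one normal Smn copy, so even transgene-only larvae begin life with wild-type SMN deposited in the egg. This supply lets null animals complete embryogenesis and survive into larval life, and it could flatter a weak variant if we scored hatching or early survival.

Our endpoint, however, is adulthood, roughly ten days after laying at 25°C. The maternal supply is diluted and degraded during extensive larval growth, and it cannot carry a null animal through metamorphosis. Every cross also uses the same maternal genotype, so all variants get the same start. The variant yielding no adults would itself confirm that this start is insufficient. Maternal SMN therefore cannot account for the gap between 70%, 30% and 0%.

We will read the results against the wild-type transgene's 75%, with Oregon R serving as a check on rearing conditions. The 70% variant gives about 93% of control viability and retains essentially full function by this measure, with the five-point gap counted as real only if replicate vials support it. The 30% variant gives about 40% of control viability and is a partial loss of function. The 0% variant is a severe loss of function that cannot support development to adulthood, though it need not be a complete null.

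With promoter and insertion site shared, these differences can be attributed to the substitutions, and the variants rank as near wild type, intermediate and severe.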